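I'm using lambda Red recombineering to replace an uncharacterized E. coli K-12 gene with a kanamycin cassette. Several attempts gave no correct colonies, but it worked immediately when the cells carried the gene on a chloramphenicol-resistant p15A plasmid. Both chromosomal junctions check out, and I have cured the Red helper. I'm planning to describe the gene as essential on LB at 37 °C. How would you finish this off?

Try displacing the complementing plasmid from your deletion strain with an empty, incompatible p15A plasmid carrying spectinomycin resistance. Recombineering demands recombination and recovery from Red induction and electroporation, so it can miss mutants that grow perfectly well.

Transform equal amounts of empty and gene-carrying replacements in parallel. Select on LB with spectinomycin alone at 37 °C, restreak, and screen for chloramphenicol sensitivity. Verify that candidate nulls lack any intact copy.

If both plasmids displace the resident readily, you have a viable knockout. If only the gene-carrying one does, essentiality is well supported. If neither does, use depletion.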